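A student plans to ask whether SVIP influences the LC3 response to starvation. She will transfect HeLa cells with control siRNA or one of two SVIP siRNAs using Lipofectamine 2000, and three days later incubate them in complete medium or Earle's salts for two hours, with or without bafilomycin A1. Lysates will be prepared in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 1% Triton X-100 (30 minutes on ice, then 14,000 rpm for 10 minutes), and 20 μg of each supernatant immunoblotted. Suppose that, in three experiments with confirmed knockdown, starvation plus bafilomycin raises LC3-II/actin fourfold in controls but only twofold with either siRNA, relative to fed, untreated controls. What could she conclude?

LC3-II is the lipid-linked form of LC3 that sits on autophagosome membranes. Bafilomycin blocks its destruction in lysosomes, so the amount accumulating over two hours mainly reflects how much is being made. Less LC3-II under that block points to reduced production.

The blot samples only the supernatant, so could knockdown simply have moved LC3-II into the pellet? Roughly half of it would have to become insoluble specifically in the depleted cells. Thirty minutes in 1% NP-40 plus 1% Triton X-100 dissolves autophagosomal membranes well, and all samples are extracted alike. Some LC3 can pellet with protein aggregates, but nothing here suggests aggregation on that scale, making this an unlikely explanation.

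She can conclude that SVIP is needed for full LC3-II accumulation in starved HeLa cells, with depletion roughly halving the level reached in bafilomycin. This is consistent with reduced LC3 lipidation and autophagosome formation. Agreement between two siRNAs, with confirmed knockdown in three experiments, makes an off-target effect unlikely, and the control siRNA accounts for transfection itself.

Her other lanes will complete the description. The difference with and without bafilomycin estimates flux in each condition, and the fed samples show whether SVIP also supports basal autophagy or chiefly the rise on starvation. Whether it acts on LC3 supply, lipidation or an earlier step would be the next question.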